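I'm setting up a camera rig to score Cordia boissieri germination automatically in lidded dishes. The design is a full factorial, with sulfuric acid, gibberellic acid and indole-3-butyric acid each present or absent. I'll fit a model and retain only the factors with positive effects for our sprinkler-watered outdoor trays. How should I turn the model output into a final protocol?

Sow the three-factor combination beside the model's favorite in your outdoor trays before eliminating anything. Use about 70 seeds each from your production lot, water normally and count for at least two months. Even a full factorial describes only the dishes it was run in. There, gibberellic acid alone leads and either addition looks harmful, yet in watered soil the combination can yield around five times as many seedlings. The trays will show whether your lot follows that pattern. Remove a factor only when the simpler recipe does just as well outside.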